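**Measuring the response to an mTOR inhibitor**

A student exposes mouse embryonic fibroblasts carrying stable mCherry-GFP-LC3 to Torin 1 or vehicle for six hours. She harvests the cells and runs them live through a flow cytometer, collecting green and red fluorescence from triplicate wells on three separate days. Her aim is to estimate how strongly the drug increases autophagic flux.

Most people would first divide green by red, reasoning that lysosomal acid quenches GFP while sparing mCherry. Yet mCherry tolerates acid without being immune to proteases. Within six hours it may decline almost as much as GFP, and the quotient then erases most of a real response.

The student should instead treat each colour as its own measurement. She needs fibroblasts expressing mCherry-GFP without LC3, dosed in parallel, to account for nonspecific effects of the drug. In both lines, she divides each channel's treated median by its vehicle median from the same plate to obtain F. For each channel she then calculates:

Score = 1 − F(LC3 line) / F(line without LC3).

The green score measures autolysosome formation, and the red score measures degradation. When both exceed vehicle variation, they support increased flux through the whole pathway. Bafilomycin A1 should largely abolish both.

Early red loss is not seen consistently across laboratories. A time course will show whether it occurs in your cells, and per-cell ratios remain reasonable wherever red holds steady under treatment.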